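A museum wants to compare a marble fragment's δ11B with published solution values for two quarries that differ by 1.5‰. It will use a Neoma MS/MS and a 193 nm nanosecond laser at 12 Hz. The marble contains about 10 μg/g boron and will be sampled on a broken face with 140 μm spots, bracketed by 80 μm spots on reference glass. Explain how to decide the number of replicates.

Model answer: Replication reduces random error, but this design also measures the unknown and its calibrant under different conditions. Any bias arising from that difference recurs in every replicate, so averaging merely narrows the interval around a wrong value.

The difference here is beam diameter. On this instrument, carbonate δ11B comes out high when the sample beam is the wider one. That direction is an empirical finding, contrary to plasma-loading predictions and experience with older machines. The fragment could thus be confidently assigned to the isotopically heavier quarry in error. No general correction is available, because the slope varies with material and ablation mode.

The museum should first use one diameter for both, trying 80 μm at 4.5 J/cm² and seeking about 40 mV of 11B on 10^11 Ω amplifiers. If more signal is needed, both beams must grow together, regardless of how much mass each removes. A carbonate secondary standard should confirm accuracy. Only then can the replicates be counted. For a standard error of 0.25‰, n = (s/0.25)², where s is the spot-to-spot standard deviation in per mil, measured with marble and glass at equal diameters.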